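An immunologist might reasonably assume that T cells able to kill a tumour will multiply on meeting it. Some do not, possibly because division requires further signals that tumour cells supply poorly. A screen based on multiplication therefore discards useful receptors.

Containment testing has a similar weakness. Bacteria made dependent on a cell-wall nutrient are plated without it to count escape mutants. Ordinary agar reveals fewer than a protective medium does, probably because weak-walled mutants burst. In each case, real positives are lost at a hurdle that the assay itself has added.

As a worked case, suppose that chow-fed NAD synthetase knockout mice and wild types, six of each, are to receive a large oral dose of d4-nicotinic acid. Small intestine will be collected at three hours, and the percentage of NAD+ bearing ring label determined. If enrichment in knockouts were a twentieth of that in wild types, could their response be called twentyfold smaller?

The added hurdle here is retention of the precursor's atoms, and product that fails it is mistaken for background. Like the killer that never divides and the mutant that never forms a colony, newly made unlabeled NAD+ is scored as a negative. It even swells the denominator. The ratio could thus suggest near failure when the knockout pool approaches that of dosed wild types.

The probable cause is base exchange. BST1 can substitute endogenous nicotinamide for the labeled base of nicotinic acid riboside (NAR), yielding unlabeled nicotinamide riboside (NR), which bypasses the synthetase.

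The two screens are improved by changing culture conditions, whereas this experiment needs different accounting. Include vehicle groups, and replace percentages with amounts of M+0 through M+4 per tissue mass, corrected for natural abundance. Compare genotypes by their rise in total NAD+ over vehicle. Then assign the route: a mainly M+3 rise indicates ring retention, while an M+0 rise with increased labeled NAR and unlabeled NR supports exchange.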